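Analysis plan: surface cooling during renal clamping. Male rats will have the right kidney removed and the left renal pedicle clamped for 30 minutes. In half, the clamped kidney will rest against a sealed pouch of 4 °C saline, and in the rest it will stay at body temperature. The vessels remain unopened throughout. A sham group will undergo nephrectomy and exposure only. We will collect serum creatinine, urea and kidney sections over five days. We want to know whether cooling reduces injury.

The usual approach treats the cooled group as the protected one and attributes any difference to temperature. Its flaw appears when cooling is done by flushing saline through the vessels. Replacing blood with saline can cause worse, longer-lasting injury than 30 minutes of warm clamping, so fluid and temperature must then be separated. That evidence is limited and mixed between laboratories, and anyone flushing should check it against unflushed controls.

Here the saline stays in a pouch. Both ischemic groups keep their own blood, and neither needs a vessel repair. The ordinary comparison is therefore valid, and no extra fluid groups are needed.

1. Randomize rats to sham, warm clamping or cooled clamping. Match clamp time and anesthesia, and maintain core temperature in all animals.
2. Estimate the day 1 creatinine difference, d, and standard deviation, s, in a pilot. Use about 16(s/d)² + 1 rats per group for 80% power at α = 0.05, plus allowance for losses and tissue collection. Warm clamping for this long is mild, so the room for improvement may be small.
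3. Measure creatinine and urea at baseline and on days 1, 3 and 5.
4. For the primary analysis, compare day 1 creatinine between cooled and warm groups with a two-sided Welch test. Report the difference and its 95% confidence interval.
5. Score tubular necrosis blind in separate animals on days 1, 3 and 5. Treat these scores and the later blood values as secondary outcomes.
6. Confirm that shams stay normal and that warm-clamped rats are recovering by day 3. If either check fails, review the surgery and temperature records before interpreting the comparison.

Lower creatinine and less necrosis in the cooled group will be read as protection by cooling.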